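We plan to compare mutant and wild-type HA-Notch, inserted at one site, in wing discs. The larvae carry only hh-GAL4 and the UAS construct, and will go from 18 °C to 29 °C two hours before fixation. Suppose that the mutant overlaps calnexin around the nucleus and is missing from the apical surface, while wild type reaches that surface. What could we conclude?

Overexpression alone might clog the secretory pathway, but the matched wild type reaching the surface would argue against that.

Perinuclear signal after brief warming does call for thought. When two hours of warmth lifts Gal80ts repression, even normal Notch appears in scattered cells and is still in endoplasmic reticulum (ER) puncta, because it is newly made. The scattering probably reflects cells escaping at different times.

That requires a repressor to have kept the gene off beforehand, and your larvae have none. GAL4 has been driving expression for days, so warming does not mark the start of synthesis. Read the result in the usual way, as evidence that the mutant is retained in the ER, and run the comparison as planned.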